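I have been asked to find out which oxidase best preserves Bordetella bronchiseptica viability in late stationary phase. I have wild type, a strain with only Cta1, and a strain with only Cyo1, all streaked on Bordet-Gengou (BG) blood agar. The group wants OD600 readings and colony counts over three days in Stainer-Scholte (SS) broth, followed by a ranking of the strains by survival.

Before I can compare survival, every strain has to reach stationary phase. The Cta1 strain will not get there from these plates, because it does not start in SS broth directly from BG. I might rank it last without ever measuring its survival. Colonies raised on SS agar, however, grow nearly normally in the liquid.

So I will first restreak on SS solidified with 1.5% agar, keeping the broth's supplement, and wait at 37°C for pickable colonies, probably two or three days. The problem has not been reported for the other two strains, but they must take the same route or I will confound genotype with history.

I will then grow three single-colony starters of each, dilute to an OD600 of 0.1, and confirm that they level off at around 12 to 18 hours. My ranking will come from counts on SS agar, since cells die after about 30 hours with little change in turbidity.

The evidence for the extra passage is only qualitative, so I will include equally dense inocula from BG as a check.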